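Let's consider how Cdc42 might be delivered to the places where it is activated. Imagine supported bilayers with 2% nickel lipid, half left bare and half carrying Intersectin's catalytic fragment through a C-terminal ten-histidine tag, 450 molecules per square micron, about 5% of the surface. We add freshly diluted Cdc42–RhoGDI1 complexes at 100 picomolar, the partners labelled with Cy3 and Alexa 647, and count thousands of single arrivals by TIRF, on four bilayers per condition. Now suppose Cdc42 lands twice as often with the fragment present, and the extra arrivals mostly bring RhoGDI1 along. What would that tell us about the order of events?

The natural reading is that Intersectin acts before Cdc42 and RhoGDI1 have parted. If that proved wrong, the first place to look would be the dilution, since complexes at 100 picomolar may dissociate before reaching the surface. However, this would produce Cdc42 arriving alone. Independent molecules would very rarely land in the same spot and frame at this concentration, so dissociation cannot explain extra two-colour arrivals. Incomplete labelling and bleaching would likewise hide pairs.

A second possibility is that the fragment simply makes the surface stickier. Yet it covers only 5% of the bilayer and occupies a small share of roughly 30,000 nickel lipids per square micron, leaving the lipid surface much the same. Nonspecific capture by damaged protein is possible, but it would have to supply half of all landings and would tend to show up as repeated arrivals at immobile spots. Recognition of the fragment's own substrate is likelier.

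The step that the bare control cannot see is a visit shorter than one camera frame. Complexes might brush the lipid invisibly and be counted only when the fragment catches them. With fragments roughly 50 nanometres apart, such an encounter could take a millisecond or less. This could account for much of the increase, so the counts cannot say whether lipid or protein is touched first. Either route, however, has the fragment acting while RhoGDI1 is still present.

The result would therefore support a route in which Cdc42 arrives with RhoGDI1 and is engaged by Intersectin before RhoGDI1 leaves. Prior release in solution would not be obligatory, and the added route would contribute about as many detectable arrivals as the basal one under these conditions. Arrival counts alone would not show that Intersectin expels RhoGDI1, that those molecules go on to be activated, or when nucleotide exchange occurs.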